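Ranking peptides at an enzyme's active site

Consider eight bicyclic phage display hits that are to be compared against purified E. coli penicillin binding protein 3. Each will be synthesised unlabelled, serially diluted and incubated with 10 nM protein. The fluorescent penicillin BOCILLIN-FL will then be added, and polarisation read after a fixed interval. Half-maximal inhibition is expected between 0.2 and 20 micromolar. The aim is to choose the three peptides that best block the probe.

A polarisation assay can understate a peptide's affinity when the peptide itself carries the dye. Fluorescein at the phage-fused C-terminus can make binding appear at least a hundred times weaker than fluorescein at the N-terminus, although this behaviour is established for a single PBP3 ligand only. Peptide tracers therefore call for a comparison of both ends.

Here the dye is on the penicillin. The peptides are already being measured unlabelled, so there is no label position to compare, and the ordinary competition procedure is appropriate.

Include probe-only wells and wells containing probe and protein without peptide. Confirm that a known binder lowers the signal in a dose-dependent way. Keep the timing identical across wells, because BOCILLIN-FL reacts covalently with the protein. Fit polarisation against the logarithm of peptide concentration to obtain each IC50, the concentration giving half-maximal inhibition. The expected values lie well above the floor imposed by 10 nM protein.

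Run the assay as planned, and advance the three peptides with the lowest reproducible IC50 values.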